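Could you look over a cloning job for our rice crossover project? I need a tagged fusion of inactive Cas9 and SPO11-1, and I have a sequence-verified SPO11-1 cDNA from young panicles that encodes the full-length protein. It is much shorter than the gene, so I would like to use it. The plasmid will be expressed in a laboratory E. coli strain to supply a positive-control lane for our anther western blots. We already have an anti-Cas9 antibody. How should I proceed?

Go ahead with the cDNA. It becomes a problem when the fusion must work in rice meiosis, where an intronless version can fail to rescue spo11-1 mutants and should not be expected to raise crossovers. Your protein will be made in bacteria and only has to be recognized on a blot. E. coli cannot remove plant introns, so cDNA is the correct starting material.

1. Join the cDNA to dCas9 in an inducible bacterial vector. Match the order and linker of the plant fusion, and note any mass added by the tag.

2. Sequence the finished plasmid to confirm a continuous reading frame, with no stop codon between the partners.

3. Induce a small culture at a low temperature, which often helps with large proteins. Keep uninduced and empty-vector samples for comparison.

4. Lyse the cells in SDS sample buffer and run a low-percentage gel, using transfer conditions suited to a protein of roughly 200 kDa. The product need not be soluble or active.

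5. Probe with anti-Cas9 and look for an induced band of the predicted size. Include dCas9 alone if you have it, so that you can distinguish the whole fusion from breakdown products.

6. Dilute the lysate until the band is sharp and unsaturated, freeze aliquots, and load one beside transgenic and untransformed anther extracts on each blot.

This plasmid needs no fertility test. That requirement belongs to the separate plant construct, which should carry genomic SPO11-1 and restore seed set in a null. Likewise, mixed parental pollen is needed only when you reach short-interval pollen typing, where it reveals false recombinants that can be as numerous as true ones. Groups differ on whether targeting boosts crossovers, so check that directly in your lines and their offspring, however good the blots look.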